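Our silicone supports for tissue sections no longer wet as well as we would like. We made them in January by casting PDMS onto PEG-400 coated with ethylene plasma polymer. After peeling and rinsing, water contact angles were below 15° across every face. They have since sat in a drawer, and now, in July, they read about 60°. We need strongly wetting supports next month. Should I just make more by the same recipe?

Make a fresh batch by the same recipe during the week before you need it. The preparation would need changing if newly peeled faces read near 115°, which suggests PEG deeper than roughly 50 μm and a skin that failed to transfer. Your uniformly low January angles show that the skin transferred properly. A rise to around 60° over months is ordinary ageing, probably caused by siloxanes migrating to the surface. Date the new supports and check several spots with water drops before use.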